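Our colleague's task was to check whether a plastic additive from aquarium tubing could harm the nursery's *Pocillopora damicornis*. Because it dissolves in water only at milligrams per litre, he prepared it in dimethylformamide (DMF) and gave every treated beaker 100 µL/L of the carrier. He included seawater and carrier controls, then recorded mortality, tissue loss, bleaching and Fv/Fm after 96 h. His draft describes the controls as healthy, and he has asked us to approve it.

The claim of healthy controls goes beyond what he measured. In *Montipora digitata*, all four endpoints can appear unaffected at fifteen times his DMF dose, while less than his dose can trigger ejection of the digestive mesenterial filaments within 96 h. That knowledge is limited to one clone, so stress in *Pocillopora* is a possibility he needs to check.

We recommend repeating the work without a carrier. He should stir excess additive with seawater in glass for at least 48 h at test temperature, allow an hour's settling, and draw off the central 80% without particles. This stock and its dilutions become the treatments. He should renew them halfway, analyse fresh and spent water, and report measured means if recovery falls outside 80–120%.

Any run that still needs DMF should use a uniform dose of around 6 µL/L or lower. Both controls then need stereomicroscope scoring for filament ejection and deep polyp retraction. Higher counts with DMF would call for less solvent and a warning that the results may be confounded.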